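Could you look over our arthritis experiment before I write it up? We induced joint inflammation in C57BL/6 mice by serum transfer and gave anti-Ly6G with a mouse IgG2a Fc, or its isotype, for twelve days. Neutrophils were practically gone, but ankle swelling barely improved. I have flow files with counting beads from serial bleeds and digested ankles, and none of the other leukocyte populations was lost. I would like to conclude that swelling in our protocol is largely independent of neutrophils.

First find out whether anything increased. Murinized anti-Ly6G can clear neutrophils while raising monocytes, which might sustain swelling in their place. A check for lost populations would pass those mice.

Reopen the files and gate live CD45+ CD11b+ cells. Ignore Ly6G, because your injected antibody masks it. Take neutrophils as Ly6C-intermediate and Siglec-F-negative, and also CD115-negative in blood. Take monocytes as CD115-positive in blood and Ly6C-high in ankles.

Use the beads to obtain cells per microliter and per ankle, since removing neutrophils inflates all other percentages. Calculate treated-to-isotype ratios with confidence intervals. You need lasting neutrophil loss and monocyte ratios tightly around one at both sites. If you have both, proceed.

If monocytes rose, repeat with rat 1A8 and its own arthritic isotype group, recounting both populations. It can deplete poorly in C57BL/6 mice and may not spare monocytes, so keep genetic neutropenia in reserve. Your conclusion gains support if swelling persists with joint neutrophils substantially reduced and monocytes steady.

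The evidence comparing these antibodies is limited and comes from skin, so let your ankle counts decide.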